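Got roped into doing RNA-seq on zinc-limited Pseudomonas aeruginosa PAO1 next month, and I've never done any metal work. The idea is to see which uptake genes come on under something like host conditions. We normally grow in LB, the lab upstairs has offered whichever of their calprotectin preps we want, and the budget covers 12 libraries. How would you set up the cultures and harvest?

Ask for both wild-type calprotectin and the variant lacking the six-histidine site, about 15 mg each. Wild type is more host-like but also withholds iron and manganese, while the variant isolates the zinc response much better. I'd sequence three biological replicates each of buffer alone, wild type, variant, and variant plus 50 µM zinc sulfate.

1. Mix about 40% LB with 60% buffer (20 mM Tris pH 7.5, 100 mM NaCl, 3 mM calcium chloride), since tight binding needs calcium. Use one LB batch, ultrapure water and disposable plastic, as glass sheds zinc.
2. Pilot 125, 250 and 500 µg/ml. Choose the lowest dose that strongly induces znuA and cntO by qPCR with little growth delay, and check pvdS for iron starvation.
3. Wash independent overnights and start 2 ml cultures at OD600 0.02, shaking at 37°C.
4. Harvest at matched OD, around 0.5, so growth phase doesn't dominate. Add culture directly to two volumes of RNAprotect, wait five minutes, pellet and freeze at -80°C.
5. Extract, treat with DNase and deplete rRNA with Pseudomonas-compatible probes. Aim for 10 million stranded reads per library.

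If they only have wild type, run buffer, protein and protein plus zinc in quadruplicate. Added zinc also blocks its binding of other metals, so use the known Zur regulon to help identify the zinc genes.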